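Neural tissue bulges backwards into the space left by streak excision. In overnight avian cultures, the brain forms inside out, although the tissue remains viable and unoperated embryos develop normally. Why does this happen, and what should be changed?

The likeliest cause is mechanical: excision splits the neural plate, so the halves fold independently, grow forwards, collide and protrude backwards into the gap. This can put forebrain behind hindbrain without any change in patterning. In order, I'd try these changes:

1. Clear yolk and saline, then push the cut edges together with an eyelash knife so the midline can heal.
2. In the same cultures, limit outward spreading by burning spots into the vitelline membrane all around the tissue, using a soldering iron at about 250°C. Find a distance that keeps the slot closed without scorching tissue. Keep the membrane taut and the area opaca attached.
3. If it won't close, cut a narrower hole and leave a posterior tissue bridge, or fill it with non-neural blastoderm.
4. Spare the head process and underlying endoderm, or operate slightly later if your question allows, since both help normal folding.

Compare your usual excision with closed, confined cultures and with ones where you replace the piece, checking hourly and staining for OTX2 anterior to KROX20. Rescue by closure implicates mechanics, whereas rescue only by replacement suggests missing axial tissue. If eversion persists, try a thin, soft agarose overlay.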